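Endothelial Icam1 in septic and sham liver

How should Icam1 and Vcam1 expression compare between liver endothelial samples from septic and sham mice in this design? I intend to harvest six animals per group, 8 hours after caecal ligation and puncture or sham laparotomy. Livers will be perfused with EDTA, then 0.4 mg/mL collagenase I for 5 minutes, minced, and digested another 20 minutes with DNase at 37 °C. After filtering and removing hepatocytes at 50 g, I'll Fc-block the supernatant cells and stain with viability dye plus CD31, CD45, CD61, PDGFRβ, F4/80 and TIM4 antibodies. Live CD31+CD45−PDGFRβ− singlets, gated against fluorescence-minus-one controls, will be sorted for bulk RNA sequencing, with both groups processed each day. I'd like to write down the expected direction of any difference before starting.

Collagenase digestion and marker-based sorting work best on healthy tissue, and assume that cells retain their markers and transcriptional differences during isolation. Septic liver tests both assumptions.

Sinusoidal endothelium stains relatively weakly for CD31, and inflammation brings adherent leukocytes and platelets that could contaminate the gate or exclude some endothelial cells. Reversing the result would require losing most activated endothelium, however. Activation at 8 hours should be widespread, while the CD45 and singlet gates remove most leukocytes, and platelets contribute little RNA. Selection should therefore affect the magnitude more than the direction.

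Roughly 25 minutes of warm digestion can also induce stress and inflammatory transcripts, including Icam1, in sham cells. To erase the contrast, this brief shared exposure would have to match hours of stimulation by bacterial products, TNF and IL-1. Some compression is plausible, but abolition is unlikely.

The expectation to record is that both Icam1 and Vcam1 will be higher in septic than in sham liver endothelium, consistent with NF-κB activation. Icam1 is the firmer prediction, and the Vcam1 increase may be smaller or more variable. Both should be detectable in sham samples because of constitutive expression and the response to surgery.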